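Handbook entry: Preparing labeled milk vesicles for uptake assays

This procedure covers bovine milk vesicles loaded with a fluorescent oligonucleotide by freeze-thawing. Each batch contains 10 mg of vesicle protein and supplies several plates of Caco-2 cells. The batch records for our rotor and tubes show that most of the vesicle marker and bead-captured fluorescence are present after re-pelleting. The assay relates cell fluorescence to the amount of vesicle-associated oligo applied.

1. Confirm that the batch is the usual size. Ultracentrifugation can erase the signal from preps of tens of micrograms, which are better applied unwashed beside matched free oligo. Our milligram batches have documented recovery, so normal purification applies.
2. Ultracentrifuge at the established settings and discard the supernatant, because free oligo would inflate the measured dose.
3. Wash and resuspend the pellet, then measure its fluorescence against oligo standards to determine the dose.
4. Apply the purified vesicles and read uptake by flow cytometry, using untreated cells to establish background.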